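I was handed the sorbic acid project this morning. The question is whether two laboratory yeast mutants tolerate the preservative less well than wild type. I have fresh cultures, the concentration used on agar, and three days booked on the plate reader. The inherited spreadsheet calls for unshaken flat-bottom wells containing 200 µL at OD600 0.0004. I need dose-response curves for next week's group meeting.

That works out to roughly a thousand cells per well, so my instinct is to expect tight replicates. But where will those cells be? They will sink and bud in place, leaving separate microcolonies, and the reader will see whichever ones lie in its beam. Founder statistics cannot predict that scatter. Light passing between colonies should also lower the readings, though I don't know by how much.

I need a continuous lawn, which probably means log-phase cells near OD600 0.01 on our spectrophotometer, still in 200 µL. That isn't a universal threshold, so I'll spend day one on 0.003, 0.01 and 0.03, with six unshaken wells each, read every half hour. I'll take the lowest density where the curves overlay and the floors are evenly covered.

Then I'll run ten twofold dilutions from twice the agar concentration, gently mixing equal volumes of double-strength cells and acid. I'll check the treated wells for patchiness too. For the IC50 fits, I'll use ODs from when untreated wild type leaves exponential growth, each divided by that strain's untreated control.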